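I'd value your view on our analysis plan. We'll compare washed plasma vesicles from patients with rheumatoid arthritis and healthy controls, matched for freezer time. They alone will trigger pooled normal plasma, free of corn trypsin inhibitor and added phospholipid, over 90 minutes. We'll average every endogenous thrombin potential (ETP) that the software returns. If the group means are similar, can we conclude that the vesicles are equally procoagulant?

Reviewers often ask about unequal storage, but your matching answers them.

I'd look at which samples get a number at all. When a marginal trigger works against an inhibitor, only the stronger specimens complete their response in time. Averaging those makes different populations look alike.

Your pool's tissue factor pathway inhibitor (TFPI) imposes that selection. ETP requires a curve that returns to baseline, and most healthy curves may not, even when clearly above the blank. You'd compare patients with your most active controls, so similar means wouldn't establish equality. Switching to peak won't save you, as unfinished curves overestimate it.

Even without those additives, weak vesicles need plasma whose TFPI is blocked. Preincubate it with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, beginning at 100 µg/mL, and use it for the calibrators too. Source it from low-contact-activation citrate tubes, testing any substitute, because the treated blank must remain flat. Confirm that healthy samples now finish, then analyse everyone, reporting peak alongside ETP, since peak may separate the groups more clearly.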